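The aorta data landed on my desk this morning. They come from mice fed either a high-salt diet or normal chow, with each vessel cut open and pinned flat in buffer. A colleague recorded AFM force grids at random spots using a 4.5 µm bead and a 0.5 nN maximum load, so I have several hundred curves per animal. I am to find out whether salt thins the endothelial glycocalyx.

Excised endothelium has covered and bare patches, so I must sort the curves before averaging. Bare cells often stiffen with depth, which a brush fit mistakes for a short coat on a stiff cell. Even pooled medians would disguise lost coverage as thinning.

I'll keep curves without a modulus plateau and fit each for shallow and deep Hertz moduli, then brush length L and grafting density N. A two-component Gaussian mixture on log deep modulus and log L, best of many random starts, will assign the labels. Long, soft sites are covered and keep L, N and the deep modulus. Short, stiff sites are bare and keep only the shallow modulus.

For each mouse I'll report covered fraction, covered-site length and both cell moduli, using geometric means for lengths and moduli. I'll add effective coverage, the covered fraction times mean covered-site NL.

The approach has little validation and always returns two clusters, so I'll check that they look distinct and map into patches. I can claim thinning only if covered sites get shorter.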